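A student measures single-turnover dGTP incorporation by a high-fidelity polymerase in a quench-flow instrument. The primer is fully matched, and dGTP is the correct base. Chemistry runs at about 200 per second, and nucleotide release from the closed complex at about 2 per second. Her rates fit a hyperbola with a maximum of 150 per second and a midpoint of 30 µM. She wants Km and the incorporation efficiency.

**When does a rate midpoint need an independent binding check?**

It needs one when slow chemistry is used to justify calling it Kd. It can then be severalfold too high, possibly because a second nucleotide accelerates incorporation.

**Does that concern apply here?**

No. Chemistry outruns release a hundredfold, so Km is already expected to differ from Kd, and she is claiming no affinity.

**What should she report?**

She should use her ordinary fit. Km is 30 µM, and efficiency is 150/30, or 5 per micromolar per second.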